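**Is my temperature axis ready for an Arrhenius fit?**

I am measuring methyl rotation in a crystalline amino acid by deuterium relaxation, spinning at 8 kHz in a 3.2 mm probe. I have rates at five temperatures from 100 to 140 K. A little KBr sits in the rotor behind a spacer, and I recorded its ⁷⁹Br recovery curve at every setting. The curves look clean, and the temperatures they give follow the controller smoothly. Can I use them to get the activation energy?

**Best answer**

Convert each ⁷⁹Br T1 to a temperature and use those values in your fit, as you intended. With T1 in seconds and T in kelvin, solve this numerically:

T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶

This thermometer deserves suspicion in a rotor spinning near room temperature. There, T1 changes by only about 0.5% per kelvin, and friction can heat the sample past the relation's range of roughly 20–296 K. It can then differ from the KBr shift thermometer by around 10 K and exaggerate a span by half while still following the controller. Labs differ on whether they see this, so anyone working that warm should check both KBr readings against methanol.

Your series runs from 100 to 140 K, well inside the calibrated range. T1 changes there by about 1.5–2.5% per kelvin, so a 2% error costs only about 1 K. It is usually the better KBr thermometer in the cold, and methanol would be frozen anyway.

The ordinary workflow is all you need:

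1. Confirm that each curve was recorded after the temperature settled, with the spinning rate and gas flows used for the deuterium data.
2. Fit each recovery, making sure that the longest delays reach about five times T1. The relation gives roughly 0.69 s at 100 K and 0.32 s at 140 K.
3. Solve for T, then repeat at the upper and lower uncertainty limits of T1 to get error bars.
4. Convert your deuterium relaxation rates to jump rates, k, with your motional model. Fit ln k against 1/T and multiply the slope by −R.
5. Report the activation energy, naming ⁷⁹Br T1 as the thermometer and stating the spinning conditions.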